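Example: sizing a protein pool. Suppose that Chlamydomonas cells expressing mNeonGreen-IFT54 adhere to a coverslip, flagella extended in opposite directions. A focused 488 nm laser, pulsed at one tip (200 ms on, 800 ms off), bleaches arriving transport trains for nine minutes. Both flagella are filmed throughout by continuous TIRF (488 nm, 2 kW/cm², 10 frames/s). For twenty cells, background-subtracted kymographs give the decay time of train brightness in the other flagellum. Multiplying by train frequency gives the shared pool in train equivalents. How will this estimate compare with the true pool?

Let's follow a fluorescent IFT54 molecule. It leaves the shared pool, joins a train, enters either flagellum, rides to the tip and returns. Our calculation assumes that it goes dark only at the targeted tip. With a well-mixed pool of N train equivalents and f trains per second entering each flagellum, the decay time would then be N/f.

But on the way, our molecule crosses the TIRF field. At 2 kW/cm², we deliver about 5 × 10²¹ photons per square centimetre per second, exciting mNeonGreen roughly a million times a second. If it survives roughly 10⁵ to 10⁶ excitations, it lasts a second or less, or perhaps a few seconds deeper in the evanescent field. The round trip takes ten seconds or more. To ignore imaging, we would need most molecules to survive that trip, and few will. Stray light from the focused laser should be minor by comparison, since the other flagellum points away from it.

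So protein returns dark from both flagella, and the tip laser has little left to bleach. The cell body lies mostly beyond the evanescent field and keeps supplying bright trains, but its fluorescence now drains through two outlets. The decay time becomes about N/(2f), and multiplying by f gives us N/2. Any protein that doesn't exchange within nine minutes goes uncounted too.

Finally, we read the kymograph. Trains fade as they travel, so only their brightness at entry tracks the pool. If we average along the flagellum, we may instead fit the initial bleaching, which takes seconds.

We will therefore underestimate the pool, getting roughly half the exchanging amount if we measure at entry, and potentially far less otherwise. With the tip laser off, we should see nearly the same decay. We need much weaker, intermittent imaging, adjusted until that control stays almost flat.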